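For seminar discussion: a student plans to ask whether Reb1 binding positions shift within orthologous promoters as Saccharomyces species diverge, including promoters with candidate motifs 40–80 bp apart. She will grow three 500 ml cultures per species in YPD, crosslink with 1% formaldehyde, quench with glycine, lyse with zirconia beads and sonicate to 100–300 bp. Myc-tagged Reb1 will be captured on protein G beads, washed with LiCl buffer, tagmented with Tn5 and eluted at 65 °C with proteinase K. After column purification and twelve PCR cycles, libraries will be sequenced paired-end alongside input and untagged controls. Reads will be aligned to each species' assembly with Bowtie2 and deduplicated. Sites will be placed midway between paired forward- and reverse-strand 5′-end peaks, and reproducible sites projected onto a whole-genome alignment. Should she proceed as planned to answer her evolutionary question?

Let's draw two Reb1 motifs 60 bp apart and ask what marks the ends of each sequenced fragment. Placing a site midway between opposite-strand peaks is most precise when those ends mark the edges of the bound protein. Here they mark wherever Tn5 inserted into accessible DNA on a 100–300 bp sonicated fragment. Nothing trims the DNA back to the crosslink, so we get broad distributions of ends.

For an isolated site, the midpoint may still be close. For sites 40–80 bp apart, the distributions overlap, and we could pair the forward peak from one with the reverse peak from the other. Two sites could become one apparent site between them, and a change in relative occupancy could look like movement.

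Would that error cancel between species? Probably not, because Tn5 has sequence preferences and is obstructed by nucleosomes and neighbouring proteins, all of which can change as promoters diverge. Reb1 could stay put while the insertion peaks move. Replicates would reproduce that bias, and neither input nor untagged controls would recreate the insertion pattern around immunoprecipitated Reb1. Motifs suggest candidates, but assigning peaks to them would partly assume the answer.

Other worries are weaker. Aligning to each species' own assembly limits reference bias, and these yeasts are close enough for most promoters to align. Paired-end sequencing makes deduplication reasonable, while twelve PCR cycles and the lysis conditions are ordinary. Tag or crosslinking differences should mainly alter peak height.

I would make one change before she proceeds, replacing tagmentation with a ligation-based ChIP-exo workflow that includes on-bead lambda exonuclease digestion before elution. The enzyme digests each strand from its 5′ end until it stalls near the crosslink, giving the sharp paired borders her analysis needs. I am fairly confident that the current plan would identify bound promoters, but it risks merging close sites and reporting evolutionary shifts that never happened.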